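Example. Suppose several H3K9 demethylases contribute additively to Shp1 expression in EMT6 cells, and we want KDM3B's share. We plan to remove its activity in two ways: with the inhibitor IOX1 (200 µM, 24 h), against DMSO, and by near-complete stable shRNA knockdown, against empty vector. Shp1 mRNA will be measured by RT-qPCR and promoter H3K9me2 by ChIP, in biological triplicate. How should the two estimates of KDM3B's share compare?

Imagine that your triplicates are tight, the DMSO and empty vector controls behave, and both treatments raise promoter H3K9me2 and lower Shp1, yet the share you assign to KDM3B is wrong. The step those controls cannot see is the assumption that both treatments remove the same activity.

IOX1 competes with 2-oxoglutarate at the active-site iron, a feature shared across the JmjC demethylases. It inhibits KDM3A and the KDM4 family as well as KDM3B, along with other 2-oxoglutarate oxygenases. Its limited cell permeability explains the high dose, but gives you no useful selectivity for KDM3B. For this to be harmless, the other sensitive enzymes would have to contribute almost nothing to Shp1 expression, and your premise is that several contribute. The ChIP will not expose the problem, because inhibiting them can raise the same mark. Effects on other histone marks and on HIF hydroxylases may shift Shp1 further.

The knockdown could err too, since cells may compensate during stable selection, and depletion removes any scaffolding role along with catalysis. Those effects would have to be large to rival the pooled contribution of the other enzymes. With near-complete depletion and additive contributions, they are probably secondary.

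You should therefore expect IOX1 to give the larger apparent share, with a greater fall in Shp1 mRNA and probably a greater rise in H3K9me2. As an illustration, if KDM3B supplied 20% of expression and other sensitive demethylases 40%, knockdown would lower Shp1 by about 20% and IOX1 by up to 60%. Incomplete inhibition within 24 hours could narrow the gap, but agreement would not validate the drug. Use the knockdown as your estimate of KDM3B's share, ideally with rescue by wild-type versus catalytically dead KDM3B, and treat IOX1 as a pooled effect. Adding IOX1 to the knockdown cells would show how much of its action is independent of KDM3B.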